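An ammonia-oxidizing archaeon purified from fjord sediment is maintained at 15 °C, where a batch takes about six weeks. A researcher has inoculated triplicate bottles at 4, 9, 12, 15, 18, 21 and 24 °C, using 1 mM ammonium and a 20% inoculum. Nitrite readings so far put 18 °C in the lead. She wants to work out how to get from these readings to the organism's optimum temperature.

One batch spans very few generations. Regrowth from an inoculum fraction f multiplies the population by 1/f, giving log2(1/f) doublings, or about 2.3 here.

With constant yield, nitrite tracks cell number, and both carry over at transfer. Exponential growth therefore gives ln N(t) = ln N(0) + μt, where N is nitrite and the slope μ is the growth rate.

That slope describes only those few doublings. If warmth harms cells gradually, μ can start high and still be falling after the second passage. Such slowing is known from one strain, and cumulative damage remains an untested explanation.

A sustainable rate must be independent of passage number, and two points cannot show whether a drop has ended. Hence she needs at least three passages, about seven doublings, at 15, 18 and 21 °C, always diluting fivefold at 650 µM nitrite. She rejects temperatures where μ or final nitrite keeps declining relative to 15 °C and extends doubtful series. The highest stable μ marks the optimum.

Finally, each passage lasts about ln(1/f)/μ, so small rates mean long waits. She should reserve at least a year for the coldest bottles.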